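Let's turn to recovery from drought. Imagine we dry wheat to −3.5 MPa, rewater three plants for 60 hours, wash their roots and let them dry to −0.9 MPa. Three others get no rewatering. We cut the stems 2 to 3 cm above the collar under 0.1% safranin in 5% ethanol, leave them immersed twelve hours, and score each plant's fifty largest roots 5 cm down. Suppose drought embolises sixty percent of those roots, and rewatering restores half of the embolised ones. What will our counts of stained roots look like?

Let's put fifty roots on the board. Drought embolises thirty and leaves twenty working, and rewatering restores fifteen. Now we ask whether our handling preserves that difference.

Washing can break fine roots, but we score large ones near their bases. Drying to −0.9 MPa supplies the suction that draws dye into them. It could also re-embolise a few repaired roots, but it would have to undo nearly all fifteen to hide recovery, which is unlikely at a stress so much milder than −3.5 MPa. Cutting under liquid keeps air out, and 5% ethanol lowers surface tension only modestly, at a time when tension is already relaxing.

The bath also supplies water, so could twelve hours refill roots in our unwatered plants? Dissolving trapped air requires xylem pressure to stay close to atmospheric. With only the cut stems immersed, the attached root system keeps absorbing and losing water, and most dye moves while tension still prevents refilling. Some late refilling could narrow the gap, but it is unlikely to match sixty hours of rewatering. We should keep the roots themselves out of the bath.

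Then we have safranin, which binds lignified walls and could carry crystals or debris into the cut. We have a reservoir of dilute, soluble dye, only 7 to 8 cm to travel, and many interconnected routes through the crown. A working root would need almost complete blockage for twelve hours to score as unstained. Slower flow, including that from the weaker suction in rewatered plants, should affect colour intensity more than our yes-or-no count.

We should therefore see roughly 20 of 50 roots stained per plant without rewatering and 35 of 50 with it, or about 60 versus 105 of each group's 150. Recovery appears as a rise from 40% to 70% stained, with about fifteen roots per rewatered plant remaining unstained.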